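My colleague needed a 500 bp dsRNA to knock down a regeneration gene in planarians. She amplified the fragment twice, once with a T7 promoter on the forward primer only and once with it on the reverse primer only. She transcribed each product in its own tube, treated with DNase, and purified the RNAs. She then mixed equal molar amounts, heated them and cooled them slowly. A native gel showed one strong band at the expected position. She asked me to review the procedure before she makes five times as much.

The procedure is sound, and she should scale it up as it stands.

Template layout becomes a concern when two T7 promoters face each other across one target in an in vitro reaction. That arrangement gives several times less dsRNA, probably because polymerases travelling in opposite directions interfere. The remedy there is to point the promoters outward and give each its own target copy.

Each of her templates, however, carries one promoter and is transcribed in a separate tube. Every polymerase on a given DNA molecule travels the same way, and the strands meet only after transcription has ended. Cloning a two-copy construct would remove no obstacle, and her gel gives no reason to add terminators.

She should run five times the volume of each reaction at the same concentrations, then anneal equal molar amounts as before. To measure the duplex, she should trim unpaired RNA with RNase T1, purify, and calculate micrograms as A260 × 46.5 × dilution factor × volume in mL. Another native gel will confirm that the larger batch is full length.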